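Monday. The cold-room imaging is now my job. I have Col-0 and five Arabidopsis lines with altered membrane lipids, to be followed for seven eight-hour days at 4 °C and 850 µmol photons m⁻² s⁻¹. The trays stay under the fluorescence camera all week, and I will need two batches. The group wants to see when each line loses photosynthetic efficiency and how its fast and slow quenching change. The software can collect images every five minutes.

Five-minute curves would look lovely, but every point costs the same leaves a saturating pulse. Counting photons would reassure me falsely: chilled plants can be substantially inhibited by measurements more frequent than hourly, despite the tiny extra dose. Possibly each flash swamps the electron carriers when fixation and repair are sluggish. I could end up blaming the lipids for injury I caused. So I will set 60 minutes.

Before cooling, I will step the light up gradually, give the plants a day to adjust, and collect one warm day as a baseline.

Each day starts with predawn Fo and Fm, giving Fv/Fm = (Fm − Fo)/Fm. The hourly F′ and Fm′ then give ΦPSII = (Fm′ − F′)/Fm′ and NPQ = Fm/Fm′ − 1. I must remember that a fresh morning Fm hides whatever quenching lasted through the night.

To split NPQ, I need darkness after each reading, then a second pulse for Fm″. Should I wait for full relaxation? No, long dark breaks may provoke their own stress, and two minutes captures most of the fast part. Fast NPQ is then Fm/Fm′ − Fm/Fm″, and slow NPQ is Fm/Fm″ − 1. I cannot call all the slow part photoinhibition, since zeaxanthin and chloroplast movement contribute.

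The hourly limit has little evidence behind it, so I want some plants of each line in identical cold and light, spared the daytime routine. I will compare predawn Fv/Fm every day and ΦPSII once at the finish. If my hourly plants lag, I widen the spacing. Going faster would require a clean seven-day pilot with our pulse settings, and any rapid kinetics can come from spare plants.

Finally, Col-0 and one mutant will be references in both batches. I will estimate batch and genotype variance, however roughly, and distrust traits where batch dominates.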